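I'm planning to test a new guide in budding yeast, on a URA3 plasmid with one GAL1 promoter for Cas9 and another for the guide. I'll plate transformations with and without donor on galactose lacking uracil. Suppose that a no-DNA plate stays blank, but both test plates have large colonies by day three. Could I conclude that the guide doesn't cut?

Failed selection is the obvious worry, but the blank plate would dispose of it.

The harder problem is that you're judging a harmful treatment by whatever grows best afterwards, which favours cells that escaped it. When human cells receive an editor through polyethylenimine, the edited share can shrink, probably because lightly dosed neighbours suffer less toxicity and overtake them.

Your yeast can escape through recombination between the promoters, probably losing editing machinery while keeping URA3. They would grow well with or without donor, so you might reject an active guide.

Those colonies therefore wouldn't settle it. With two GAL1 promoters, large colonies tend to be poorly edited, and small ones are the better prospects even for harmless edits. Keep a sparse donor plate at 30°C until day four or five. Then genotype eight to twelve small colonies and several large ones, with primers outside the donor arms, and judge the guide by sequence-confirmed edits in the small class.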